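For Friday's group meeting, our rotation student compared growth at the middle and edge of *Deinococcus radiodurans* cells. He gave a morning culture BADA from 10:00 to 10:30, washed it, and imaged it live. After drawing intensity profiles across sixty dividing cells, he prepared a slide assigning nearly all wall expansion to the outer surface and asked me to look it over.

The slide's conclusion does not follow. With this labeling, even growing septa stay essentially dark. He should counterstain with Nile Red to locate them and verify this lightly documented pattern, then let washed cells double once. Using newly separated pairs at both times, he should measure one cell's green wall and red-only septum beforehand, and both colors around a daughter pair's exterior afterward, leaving out its new cross-wall. If the label holds its position, extra green length shows peripheral growth, while extra red-only length reveals the septum-derived growth his profiles missed.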